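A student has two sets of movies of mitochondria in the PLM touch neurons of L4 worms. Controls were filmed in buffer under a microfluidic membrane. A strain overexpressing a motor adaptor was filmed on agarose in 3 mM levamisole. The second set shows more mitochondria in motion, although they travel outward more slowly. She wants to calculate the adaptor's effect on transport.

Each movie records a strain and its preparation together. Write the moving fraction, moving divided by total per animal, as a baseline b multiplied by factors for genotype (g), drug (d) and pad mounting (m).

Controls give b, and the overexpressors give b × g × d × m. The obvious ratio is therefore g × d × m, which equals g only if d × m = 1.

For 3 mM levamisole, however, expect d near 2. For anterograde speed, expect roughly three quarters. Both observations could thus arise with g = 1, and no single correction fixes both.

These sizes rest on limited evidence, so measure them. Film stage-matched controls under three conditions, keeping device pressure and scoring fixed. Assuming the factors multiply, the group means give:

d = (drug plus membrane) / (membrane alone)

m = (drug on agarose) / (drug plus membrane)

To isolate g, refilm both strains drug-free under the same membrane. The ratio becomes (b × g) / b = g. Calculate it separately for each measure, without pooling in the treated movies.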